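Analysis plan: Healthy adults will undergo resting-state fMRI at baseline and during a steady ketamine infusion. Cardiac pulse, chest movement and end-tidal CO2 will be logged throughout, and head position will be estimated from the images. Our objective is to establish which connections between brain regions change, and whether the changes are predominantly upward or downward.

Drug-related artefacts can survive physiological or tissue regression, yielding mostly increases where independent component analysis (ICA) denoising yields mostly decreases. We will therefore regress out ICA noise components, motion and physiology together. We will compare this with physiology-only, tissue-only and ICA-only models, all retaining motion. To check whether regressor count explains any reversal, we will add phase-randomised ICA and physiological regressors (|r| < 0.1 with their originals) to the tissue model. An ICA-like result would suggest nonspecific signal loss. Because ICA can overclean, we will report every pipeline and label disagreements as pipeline-dependent.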